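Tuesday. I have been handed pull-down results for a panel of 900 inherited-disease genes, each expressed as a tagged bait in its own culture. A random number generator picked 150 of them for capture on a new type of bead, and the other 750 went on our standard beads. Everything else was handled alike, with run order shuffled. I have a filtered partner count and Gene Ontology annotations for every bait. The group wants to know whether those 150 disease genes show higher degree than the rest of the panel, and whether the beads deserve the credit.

A gene list with apparently high degree makes me think about what its members do. When genes get onto a list through their biology, as disease genes do, they concentrate in certain processes. Those processes have their own typical connectivity, and multifunctional genes tend to have more partners. In that situation I would swap genes in and out of control sets until their annotation counts resembled the list's.

But these 150 were picked by a random number generator from the very panel I am comparing them with. A bait's function had no influence on which beads it received. Any excess of complex subunits or shortage of metabolic enzymes is chance, and uniform random draws reproduce exactly that kind of chance. The ordinary permutation test is right.

1. I will fix the statistic now as the median partner count of the 150 minus the median of the 750. Degree is skewed, and I do not want a few hubs deciding the result.
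2. I will confirm that both groups went through the same contaminant filter, and keep baits with zero partners, since recovering nothing is an outcome too.
3. I will draw 150 of the 900 uniformly without replacement, label them as the new-bead group, and recalculate the difference. I will do that 10,000 times.
4. I will count the draws, b, whose absolute difference is at least as large as the observed one. The two-sided p value is (b + 1)/10,001.
5. I will plot both distributions and report their quartiles, the difference in medians and p.

If the observed difference is unusually large and positive, I can credit the beads with recovering more partners, although whether those partners are genuine needs separate validation. The conclusion will concern bead performance on this panel. I can start the permutations this afternoon.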